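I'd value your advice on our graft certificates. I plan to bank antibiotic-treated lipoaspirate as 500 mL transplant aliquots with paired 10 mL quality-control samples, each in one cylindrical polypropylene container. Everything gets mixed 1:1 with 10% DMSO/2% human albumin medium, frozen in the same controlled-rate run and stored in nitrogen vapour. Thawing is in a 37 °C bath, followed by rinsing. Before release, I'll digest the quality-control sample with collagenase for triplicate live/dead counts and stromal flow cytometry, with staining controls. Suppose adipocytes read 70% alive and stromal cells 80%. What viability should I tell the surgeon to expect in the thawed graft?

You can't give the surgeon a graft viability from those readings. The 70% and 80% describe the small sample, and I'd expect the graft to be lower, possibly much lower.

My first thought is that the same tissue, medium and freezer run should make a fair comparison. But the freezer controls the chamber temperature, and heat still has to travel out through the tissue. Your volumes differ fiftyfold. With similarly shaped cylinders, that means about 3.7 times the radius and roughly fourteen times the conduction time. The graft's centre would sit around 4 cm from the wall, behind fat and polypropylene, both poor conductors.

So the small tube will follow the programme reasonably well, while the graft's core lingers near freezing as it releases latent heat, then cools at a rate you never chose. Thawing worries me more. The sample should melt in several minutes, whereas the graft could take something like an hour. Its centre warms slowly, allowing ice to recrystallise, while its outer layers sit warm in DMSO. Adipocytes are especially fragile, so the mix of surviving cells could change too.

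Could we apply a correction? I don't see a basis for one yet. Triplicates and staining controls improve the measurement of the small sample, but it never experiences the damage we need to estimate.

I'd divide the graft among flat cryobags, roughly 5–10 mm thick, with quality-control bags of the same thickness. Then I'd sacrifice full-size units from several donors, logging core temperatures and comparing viability and viable cell yield per gram with their paired samples. If you keep the cylinders, do that validation with both core and edge tissue.

Until then, the certificate should read: "Quality-control sample viability: adipocytes 70%, stromal cells 80%. Graft viability has not been established and may be substantially lower."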